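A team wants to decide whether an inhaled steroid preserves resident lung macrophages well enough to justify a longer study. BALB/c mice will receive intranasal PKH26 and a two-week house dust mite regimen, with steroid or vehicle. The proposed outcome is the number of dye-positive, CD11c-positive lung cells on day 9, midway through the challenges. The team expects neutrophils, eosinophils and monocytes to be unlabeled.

**1. Why could this outcome misjudge the steroid even if that expectation is right?**

Events in the CD11b-positive dendritic cell gate become positive temporarily during challenges, although those other leukocytes remain essentially negative. They would enter the count, so a drug effect on that gate could pass for a change in macrophage preservation.

**2. What should be added?**

Each treatment needs dye with allergen, dye with saline, and allergen without dye, harvested together on day 9 and on a second day, such as day 11. The undyed animals supply thresholds. Before viewing fluorescence, gate CD68-high macrophages apart from CD68-low dendritic cells, then quantify the signal in each. Where dendritic cells are positive, try stricter CD64 and MerTK gating and confirm that the treatment difference remains.

**3. Which result should drive the decision?**

Alveolar and interstitial macrophages both begin about 80% labeled, but ordinarily only the interstitial fraction declines, which can reflect recruitment or dye dilution. Base the decision on each compartment's labeled count and fraction relative to its own early baseline, with dendritic cells excluded.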